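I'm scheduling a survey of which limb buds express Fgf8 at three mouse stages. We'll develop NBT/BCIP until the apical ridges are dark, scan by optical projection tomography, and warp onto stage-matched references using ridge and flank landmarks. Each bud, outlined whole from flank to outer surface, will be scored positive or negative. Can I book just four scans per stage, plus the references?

Most people would worry that chromogenic stain compresses differences in expression, but you aren't comparing levels.

More relevant is that your signal occupies a thin sheet pressed against another tissue, and a method that cannot separate neighbours assigns one's contents to the other. In flow cytometry, cells coated with a secreted protein can likewise pass for the cells that make it.

Your dark ridges will lose their autofluorescence, and their signal may well map into the mesenchyme, probably because of poor landmarks and limited resolution. Even fluorescent tyramide detection would only lessen that. To mislead you, though, the shift must cross a boundary that your scoring uses. Your outline includes both layers, so a positive bud stays positive whichever receives the signal.

Four embryos per stage is a reasonable start. Keep the NBT/BCIP, book the twelve scans and three references, and report the number of positive forelimb and hindlimb buds at each stage.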